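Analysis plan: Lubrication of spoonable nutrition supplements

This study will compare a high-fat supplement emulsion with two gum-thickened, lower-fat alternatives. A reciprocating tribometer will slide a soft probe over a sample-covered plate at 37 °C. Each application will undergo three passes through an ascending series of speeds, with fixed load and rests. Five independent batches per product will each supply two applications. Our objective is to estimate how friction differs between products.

Pass number will be retained throughout the analysis, because repeated sliding may restructure each emulsion at its own rate. Pass 1 will represent nearly undisturbed supplement. Excluding it as running-in could favor the gum-thickened products, whose friction may decline most, while combining passes would blur any initial difference.

For every speed and pass, we will average the duplicate applications and then report the mean and standard deviation of the five batch values. Products will be compared only at equal pass numbers, in three panels with logarithmic speed axes that include the slowest settings. Change within an application will be expressed as (μ₁ − μ₃)/μ₁ at the low-speed friction maximum.

Each batch will have its own probe, cleaned between applications. A decline that repeats with the second application will count against permanent wear, and product-dependent declines will support sample change. A decline restricted to new probes will suggest conditioning.

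We will exclude pass 1 only if conditioning alone accounts for its difference, and combine passes only if they agree within replicate variation for every supplement.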